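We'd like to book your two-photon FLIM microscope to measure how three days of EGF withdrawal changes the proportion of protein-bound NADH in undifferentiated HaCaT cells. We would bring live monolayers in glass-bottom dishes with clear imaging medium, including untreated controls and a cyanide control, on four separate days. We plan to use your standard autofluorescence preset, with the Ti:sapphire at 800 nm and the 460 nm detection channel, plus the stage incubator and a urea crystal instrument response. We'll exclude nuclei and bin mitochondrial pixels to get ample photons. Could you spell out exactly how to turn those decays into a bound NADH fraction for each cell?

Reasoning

The usual calculation assigns a decay near 0.4 ns to free NADH and one around 2 to 3 ns to bound NADH, so first I need to know that NADH supplies most of your photons. Its two-photon excitation is good around 720 to 750 nm but has fallen many times over by 800 nm. Binning restores the counts, though it collects any competing fluorescence too.

What could compete? Flavins emit mostly beyond the 460 nm channel, and clear medium over glass should add little. But even undifferentiated HaCaT cells contain abundant keratin, which can be excited at 800 nm and emits in this channel with a nanosecond lifetime. Its filaments run among the mitochondria, closer than we can resolve, so your mask won't exclude it. The fit would count much of it as bound NADH, and three days without EGF could change keratin expression and packing. A cyanide response would show that some signal is NADH without establishing what caused the treatment difference.

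I can't say how large keratin's share would be, but I think a false metabolic shift is a substantial risk with that preset. I would book the sessions at about 740 nm, where NADH should contribute much more of the signal.

Record the urea response there through a filter passing its 370 nm harmonic. Sum each cell's mitochondrial pixels, aiming for at least 10,000 photons. Fit a1 exp(−t/τ1) + a2 exp(−t/τ2), convolved with that response, by Poisson maximum likelihood, allowing for constant background and incomplete decay between pulses. With τ2 the longer lifetime, the bound fraction is a2/(a1 + a2). Weighting by lifetime would instead give the share of photons. Compare treatments using the four days as replicates, and report the 740 nm result as an apparent bound NAD(P)H fraction, since NADPH and some keratin still contribute.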